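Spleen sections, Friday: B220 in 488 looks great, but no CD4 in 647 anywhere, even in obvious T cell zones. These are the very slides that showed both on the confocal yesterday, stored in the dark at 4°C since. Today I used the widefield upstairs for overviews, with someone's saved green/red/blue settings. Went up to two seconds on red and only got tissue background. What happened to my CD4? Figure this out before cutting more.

My CD4 is almost certainly still there, and I was probably looking through the wrong filters. The red channel in a saved green/red/blue setup is usually TRITC or Texas Red, exciting around 540 to 580 nm. The 647 dye needs a far-red Cy5 set, with excitation around 620 to 650 nm and emission around 660 to 720 nm. Two seconds through an ordinary red set would give just what I saw, tissue autofluorescence. The stain worked yesterday, and a night in the dark at 4°C is very unlikely to erase it.

First I'll go upstairs and read which cube and light source that red channel uses. If there is a Cy5 position, I'll select it, focus on B220, and image the T cell zone around a central arteriole, starting at 200 to 500 ms. I need the monochrome camera, since 647 is barely visible by eye and color cameras often filter out much of its emission. If the source is LED, it also needs a line near 635 nm switched on. Once it works, I'll save my own settings.

If the channel really is Cy5 and still shows nothing, I'll put the same slide back on the confocal with yesterday's settings. Signal there means the widefield's illumination or sensitivity is the problem. If it has gone there too, I'll look at an area I haven't imaged. Loss only in yesterday's fields means bleaching, while loss everywhere points to the mountant, especially if it is Vectashield, which can dim Alexa Fluor 647. In that case I can soak off the coverslip, restain and remount in something like ProLong.

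If the widefield has no far-red capability, I'll make the overviews as 10x confocal tile scans with the pinhole opened and 10% overlap. For future batches that have to go upstairs, I could move CD4 to 555 or 594 to match the cube, accepting more spleen autofluorescence. There is no reason to cut more sections now.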